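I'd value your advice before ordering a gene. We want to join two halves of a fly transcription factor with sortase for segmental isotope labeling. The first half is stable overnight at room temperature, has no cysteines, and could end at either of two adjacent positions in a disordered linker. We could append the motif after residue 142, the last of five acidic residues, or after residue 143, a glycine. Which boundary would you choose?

The two positions are about equally exposed, but they give the recognition motif different immediate neighbours. That can matter whenever an enzyme has to fit a short stretch of chain into a groove, because whatever lies alongside can help or hinder the fit.

Ending at 142 presses an acidic cluster against the motif. Sortase can work slowly and incompletely on such junctions even in disordered regions, possibly because the motif's leucine is kept from its binding pocket. I can't be certain that your protein will behave this way, but you would risk leaving much of your isotope-labeled material unjoined.

I would choose 143. An acidic stretch warrants a spacer regardless of flexibility, and your native glycine supplies one for free. One glycine can be enough for over 90% conversion in four hours at room temperature. A ten-residue glycine-serine spacer can give completion in 30 minutes, but your stable protein has little need of it. Keep the customary glycine after the motif too. Those timings apply to 50 µM substrate, 10 µM heptamutant sortase and 10 mM triglycine, and your second half will be far less concentrated. Try a small reaction with that real partner, take intact masses every 30 minutes for four hours, and time the preparation by where product levels off.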